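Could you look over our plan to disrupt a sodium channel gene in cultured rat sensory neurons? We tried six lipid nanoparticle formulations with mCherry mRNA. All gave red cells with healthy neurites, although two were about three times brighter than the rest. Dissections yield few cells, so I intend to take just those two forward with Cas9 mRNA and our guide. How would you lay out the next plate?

I would put all six on it, because the four you mean to drop may include your best editor. Red fluorescence shows that a particle delivers one short message. Cutting requires it to supply a much longer message and a small guide together, and changing cargo can overturn even a threefold lead. Support for this is narrow and may not extend to rat neurons, which your plate will check.

Make small batches containing equal masses of Cas9 mRNA and one chemically modified guide. Start at 125 ng total RNA per 20,000 cells in 100 µL, and add a lower dose in case editing plateaus. With three wells per condition, you need 36 wells plus untreated controls. If cells are short, spread the replicates across dissections, with every formulation represented in each.

Score survival and sequence the locus around day 14, as an early harvest can miss indels still to come. Take ratios of mean indel fractions within each dose. Then repeat the leading candidates with new particles and a new dissection. If batch variation covers the gap, use the gentler or cheaper one.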